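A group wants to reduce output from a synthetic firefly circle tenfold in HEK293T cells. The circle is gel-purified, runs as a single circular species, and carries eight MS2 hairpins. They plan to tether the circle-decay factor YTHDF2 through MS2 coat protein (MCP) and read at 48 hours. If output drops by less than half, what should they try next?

Linear contamination is the obvious worry, but the purification and single band make it an unlikely explanation.

More telling is that the effector was picked for its natural job. That predicts poorly what a protein does once fastened to an RNA, probably because it can enlist other repressive machinery. Searching further among circle specialists would exclude proteins that normally work at RNA ends, and with them some very strong repressors.

The group should try MCP fusions of the deadenylase CNOT7 and the decapping cofactor DCP1A. Each can lower synthetic-circle output by over 90%, against about 40% for YTHDF2 on plasmid-derived circles, so the gap is approximate. They should follow measured activity, since CNOT7 represses even when inactive, while the actual decapping enzyme, DCP2, does not repress plasmid reporters.

Seed 20,000 cells per well of a 96-well plate. Next day, deliver capped, tailed effector mRNA, the target and a hairpin-free Renilla circle at 6:1:1, totalling 100 ng. At 48 hours, divide the firefly/Renilla ratio by that obtained with Flag-MCP. Expect roughly 0.1 or less, and verify that the drop depends on the hairpins.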